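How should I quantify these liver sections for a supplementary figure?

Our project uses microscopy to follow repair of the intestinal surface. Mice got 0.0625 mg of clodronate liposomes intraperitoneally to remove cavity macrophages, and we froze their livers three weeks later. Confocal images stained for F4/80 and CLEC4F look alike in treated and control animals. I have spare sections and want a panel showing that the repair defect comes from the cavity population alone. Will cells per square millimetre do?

Counting F4/80-positive or CLEC4F-positive cells per area is the customary check, but it cannot distinguish survivors from replacements. Your dose is enough to drain into the circulation and remove the bulk of Kupffer cells in a day. Incoming monocytes then become cells bearing both markers, restoring a normal picture.

Stain your spare sections for TIM4 as well. Segment Kupffer cells without using that channel, then score each for TIM4. Plot density and the positive fraction per mouse against controls. Similar density with more TIM4-negative cells indicates repopulation. This can understate turnover because recruits gradually switch TIM4 on, so longer follow-up calls for lineage tracing.

Add animals collected 24 hours after injection to see the loss directly with your liposomes. Examine omentum too, scoring TIM4 separately by CD102 status, although the evidence for depletion there is weaker.

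No liver panel can assign your defect to the cavity. That requires an independent test, such as restoring repair with purified cavity macrophages. Meanwhile, your legend should acknowledge depletion beyond the cavity.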